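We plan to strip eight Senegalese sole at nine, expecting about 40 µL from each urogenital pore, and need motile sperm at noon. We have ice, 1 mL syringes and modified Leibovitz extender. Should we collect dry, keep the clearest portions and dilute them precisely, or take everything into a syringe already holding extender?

Look at how long each option leaves the sample unprotected. Material that can change irreversibly does so while you handle it, and later preservation saves only what remains. A surface protein of respiratory syncytial virus refolds even in the refrigerator, and fixing it afterwards cannot restore its shape.

Sole milt almost always comes with urine, which probably triggers the sperm prematurely. Sorting would discard usable cells while the rest deteriorated, leaving you fewer swimmers at noon.

Take your second option, because even a few undiluted minutes matter. Load 160 µL of extender, keep it at the tip, and draw in each drop as it appears, urine and all. Mix gently, subtract the preload to find the milt volume, and top up until the extender totals four times that. Hold at 4 °C and recheck motility before use.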